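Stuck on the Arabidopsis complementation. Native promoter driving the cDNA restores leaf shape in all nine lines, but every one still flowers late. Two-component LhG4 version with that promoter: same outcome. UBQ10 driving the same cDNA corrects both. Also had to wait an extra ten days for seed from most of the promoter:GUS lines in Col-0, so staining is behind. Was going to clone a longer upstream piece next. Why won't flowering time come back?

My best bet is that the promoter fragment itself causes late flowering. Your GUS lines are in Col-0 and carry no cDNA, yet most were late too, and that fragment is common to all three late sets. Hold off on the longer piece, which could do the same.

1. Extra promoter copies may silence the endogenous locus or titrate a regulator, or the fragment may carry a neighbouring gene or noncoding RNA that delays flowering. Check its annotation, then trim any such element or select single-copy lines.
2. The construct may lack intronic or downstream elements needed for flowering, which UBQ10 bypasses. This becomes the favourite if the GUS delay was just selection stress or growth conditions. The fix is a genomic clone with introns and 1 to 2 kb downstream.

To distinguish them, sow several GUS T2 families without selection alongside Col-0 and the mutant, genotype, and count rosette leaves at bolting. Include an unrelated line in the same vector if available. If only promoter carriers make extra leaves, the fragment is responsible. Then measure the endogenous transcript by RT-qPCR: a drop suggests silencing or titration, while normal levels point towards something else the fragment carries or affects.

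Meanwhile, the UBQ10 rescue already shows that your cDNA can supply both functions.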